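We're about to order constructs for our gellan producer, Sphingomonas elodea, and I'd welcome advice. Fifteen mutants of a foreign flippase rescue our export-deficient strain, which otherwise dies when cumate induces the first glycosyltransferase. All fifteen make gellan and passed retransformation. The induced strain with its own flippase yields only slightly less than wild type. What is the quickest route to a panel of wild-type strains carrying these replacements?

Most people would swap in two or three directly and assume that the rest will work. However, your small yield difference was measured with a good flippase. It cannot tell you how much harder survival becomes for a poor one at native expression, and direct swaps can select suppressors that disguise failure.

Check each mutant's gellan per cell mass, colony size and shape against wild type and the cumate strain carrying its own flippase. Treat low yield as a warning.

Then run the decisive test on all fifteen. Leave the first glycosyltransferase under native control, and insert an inducible native flippase elsewhere. Keep it induced while placing each mutant at the normal flippase locus, retaining the promoter and ribosome-binding site. Spot dilutions with and without inducer beside native and unmutated foreign controls, scoring colony size and the uninduced-to-induced count ratio. Remove the inducible copy from successful strains and verify gellan production.

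Record these results separately from the cumate rescues. Nobody can yet say how many will transfer, so budget for fewer than half.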